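A head movement over half a millimetre can get a frame deleted from a brain scan. I've been reading how the surviving frames can pass a motion check while estimates of connectivity still depend on how many each person lost. What I take from this is that a cleanup which removes unequal amounts can bias a comparison while making it look tidy.

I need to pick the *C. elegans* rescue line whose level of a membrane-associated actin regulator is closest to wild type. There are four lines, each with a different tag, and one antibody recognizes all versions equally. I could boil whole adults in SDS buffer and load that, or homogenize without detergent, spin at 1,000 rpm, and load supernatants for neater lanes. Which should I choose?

The spin would be my frame deletion, and each line a participant losing an unknown amount. If a tag strengthens membrane binding, that line would read low, and I might select an overexpressor as normal. I can't predict which tags would do so.

I'll boil whole worms. Without detergent, even 1,000 rpm can sediment a large share of such a protein, varying enough with genotype to fake a twofold deficit. About 100 adults go into 60 µl of SDS buffer, with 25 worms' worth per lane. Imagers must tally their losses, but I can avoid mine. If I later clear homogenates, I'll treat that as fractionation, resuspending each pellet to its supernatant's volume and loading equal volumes of both.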